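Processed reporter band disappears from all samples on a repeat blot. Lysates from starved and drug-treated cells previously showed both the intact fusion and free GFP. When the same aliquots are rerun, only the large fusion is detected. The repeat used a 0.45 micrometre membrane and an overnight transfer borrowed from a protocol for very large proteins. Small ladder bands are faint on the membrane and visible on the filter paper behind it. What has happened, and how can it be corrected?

The free GFP has almost certainly passed through the membrane. At about 27 kDa it leaves the gel early and is poorly retained by 0.45 micrometre pores during a long transfer, and the ladder on the filter paper shows that proteins of this size went through. Your lysates should be fine.

Rerun them and transfer to 0.2 micrometre membrane, preferably PVDF prewetted in methanol. Use 25 mM Tris, 192 mM glycine and 20% methanol without SDS, since the added SDS and reduced methanol of large protein protocols weaken binding. Start with a cold wet transfer at 100 V for about 60 minutes, or return to your original conditions.

Put a second membrane behind the first and include a previously positive lysate. Before blocking, stain with Ponceau S and check that the 25 kDa marker is strong on the first membrane. If much reaches the second, shorten the transfer to 45 minutes. Drying PVDF and rewetting it in methanol before blocking also helps retention.

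If the fusion now transfers poorly, use a 4 to 20% gradient gel, or cut the gel and transfer the two halves separately, comparing ratios only between samples handled identically. Do not quantify the overnight blot, because selective loss of GFP understates processing.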